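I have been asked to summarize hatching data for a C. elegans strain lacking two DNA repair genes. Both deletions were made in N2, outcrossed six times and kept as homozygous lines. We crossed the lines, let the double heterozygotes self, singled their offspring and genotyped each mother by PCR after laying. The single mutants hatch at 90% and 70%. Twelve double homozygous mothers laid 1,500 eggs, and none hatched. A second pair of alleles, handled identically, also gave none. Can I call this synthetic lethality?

Counts like these come from homozygous mothers that segregate out of a heterozygous parent, so I need to know what that parent carried. When it carries a balancer, the balancer can affect apparent viability even in descendants without it. That is the concern with mus-81; him-6, which looks fully lethal from nT1 stocks but is partly viable from hT2 stocks. With that sort of history, I would want another route before trusting a zero.

Our mothers came from ordinary double heterozygotes and were identified by PCR. The original lines were kept as homozygotes, so no balancer appears anywhere in the pedigree. There is nothing to swap, and I can do the usual analysis.

Independence predicts 0.90 × 0.70 = 0.63, or about 945 larvae from 1,500 eggs. We saw none. The outcrossing and agreement between allele pairs make an unrelated background mutation unlikely. I will report synthetic lethality among the progeny of double homozygous mothers, giving the cross, the alleles and the numbers of mothers and eggs.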